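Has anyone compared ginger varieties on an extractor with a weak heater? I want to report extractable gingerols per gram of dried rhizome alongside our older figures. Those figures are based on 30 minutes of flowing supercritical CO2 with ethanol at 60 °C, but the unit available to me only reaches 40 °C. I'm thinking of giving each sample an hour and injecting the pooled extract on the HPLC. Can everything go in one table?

That table could make a variety look poor when the difference really comes from the heater. In plant extractions, cooling can reduce the yield at which a run levels off. It does so for marigold faradiol esters at 15% ethanol, where going from half an hour to an hour adds only about a tenth and leaves the shortfall in place. Labs get differing results, though, and some mild extractions nearly catch up, so test your ginger.

Split one well-mixed powder. Run half by the old method, and run the rest at 40 °C for an hour, changing vials every ten minutes. Quantify each vial against gingerol standards and plot the accumulated milligrams per gram against time. A pooled extract would hide the shape you need to see.

Substantial amounts in the last vials mean that more time is buying something, which you can weigh against the solvent and hours. Nearly empty vials with a low total mean that you need stronger conditions. Unless the cool run reaches the old yield in an affordable time, borrow a 60 °C unit for the samples going into that table.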